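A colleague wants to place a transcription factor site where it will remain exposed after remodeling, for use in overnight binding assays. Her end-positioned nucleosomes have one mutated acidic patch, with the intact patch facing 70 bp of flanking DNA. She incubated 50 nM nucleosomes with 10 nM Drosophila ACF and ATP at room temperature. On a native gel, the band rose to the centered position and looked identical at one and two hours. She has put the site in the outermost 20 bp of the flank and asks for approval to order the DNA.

Hold the order, because the octamer will probably end up covering that site. ACF moves this kind of nucleosome toward its intact patch, through the center and toward the far end. The band should therefore rise and later fall.

Her gel probably caught only the rise. ACF binds as a dimer, so at most 10/(2 × 50), or one tenth, of her nucleosomes carry a pair at once. Sliding should also slow as the DNA ahead shortens. The centered state can thus look settled for hours, then drift during the binding assay. She should establish the destination as follows.

1. Repeat the reaction, sampling at 0, 1, 4, 16 and 60 minutes and at 4, 17, 48 and 90 hours.
2. Run 125 nM ACF in parallel, adding 15- and 30-second samples. Excess enzyme reveals the likely destination sooner. These first two steps matter most.
3. Include symmetric wild-type nucleosomes as a centering reference. Keep a no-ATP tube for all 90 hours to detect spontaneous sliding or disassembly.
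4. Measure centered, end-positioned and free DNA bands as fractions of each lane. ATP-dependent free DNA or hexasomes may be real products, since sliding off an end appears to destabilize the particle.
5. Accept a final position only if late samples several-fold apart in time agree and resemble the excess-enzyme reaction. If the concentrations disagree, suspect an unfinished reaction first. If movement stalls, add fresh ATP to one aliquot and fresh enzyme to another. If bands keep changing, report only the direction.
6. Map the product by histone-DNA cross-linking. Mobility cannot distinguish the two ends, and the octamer may overhang the end by a few tens of base pairs.

The multi-day timing has only qualitative support, and even 90 hours may not bring completion. She can shorten the schedule if her pilot justifies it, and should choose the site from the resulting map.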